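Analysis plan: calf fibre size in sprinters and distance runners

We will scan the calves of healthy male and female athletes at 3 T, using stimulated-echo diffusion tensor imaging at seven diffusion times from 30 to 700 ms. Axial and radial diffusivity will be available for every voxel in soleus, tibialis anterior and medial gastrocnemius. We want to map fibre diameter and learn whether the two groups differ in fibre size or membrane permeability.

A hasty analysis could report thinner, leakier fibres in one group merely because its free diffusivity, D0, was set too high. Random permeable barrier fits often fix D0 to axial diffusivity (AD), and the time scale τ and membrane density ζ then compensate for any error. In simulation, an excess of 0.3 µm²/ms takes roughly 30 µm off diameter, while an equal shortfall adds roughly 100 µm and lowers permeability. Believable values offer no protection, since random parameters from plausible ranges also yield them.

1. We will fit each muscle's mean radial diffusivity by least squares, leaving D0, τ and ζ free, and calculate diameter as 2√(D0·τ)/ζ.
2. We will divide fitted D0 by AD averaged over times above 50 ms, expecting about 0.9. Whether AD runs high or the fit runs low is unknown.
3. We will check that ratio, which comes from one scanner, and a τ range of 350–750 ms against our cohort averages, because individual τ estimates scatter widely. If they disagree, we will try recalibrating first.
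4. Maps will use dictionary matching, with D0 fixed at our ratio times AD and τ confined to the checked range, since τ otherwise drifts toward its upper bound. This reduces noise but leaves most of any diameter bias, and the ratio is not proven more accurate than AD itself.
5. For the decisive test, we will refit the regional curves with D0 at AD, at our ratio and below it. A shared error preserves rankings, although high values shrink differences and low values inflate them. Because AD varies by muscle and sex, errors may not be shared, so we will also compare rankings with the free fits.

Permeability, √(D0/(4τ)), will receive no physiological interpretation, because it mostly follows D0 when τ is confined and is poorly recovered otherwise. We will report a diameter difference only if its direction survives every fit, stating how its size depends on D0. Any other difference will be declared unresolved.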